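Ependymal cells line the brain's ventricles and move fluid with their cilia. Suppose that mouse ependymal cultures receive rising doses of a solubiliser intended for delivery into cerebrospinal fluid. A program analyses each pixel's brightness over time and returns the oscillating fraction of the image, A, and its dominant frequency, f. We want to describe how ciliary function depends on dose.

Write each pixel's fluctuation as attached cilia + other motion + noise. Both A and f derive from this sum. Death removes the first term but may enlarge the second through loose material. Hence a large A cannot validate f, and survival needs its own measurement.

Resazurin on the filmed wells supplies V = 100 × (treated − blank)/(matched vehicle − blank). If V is low and enzyme leakage or histology agrees, report cytotoxicity and fit neither A nor f. This reasoning establishes no cutoff, so test 50% against pilot histology before committing.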